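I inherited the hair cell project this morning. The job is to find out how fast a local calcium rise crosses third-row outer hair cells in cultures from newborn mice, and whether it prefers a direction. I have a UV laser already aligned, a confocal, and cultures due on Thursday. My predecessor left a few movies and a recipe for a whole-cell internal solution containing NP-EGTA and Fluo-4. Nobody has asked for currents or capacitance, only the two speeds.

My first instinct is to use that internal solution, since I would know the concentrations and control the voltage. But what happens after the flash? Unphotolyzed NP-EGTA is a chelator, and the pipette would go on feeding it into one end while the native buffers drained out. That probably makes a sink. I could end up with a third of the proper speed and a preferred direction of my own making. Patching halfway along is untested and would put the sink right on the route. So I will keep the cells intact and use AM esters, even though I lose the known concentrations.

Beforehand, I need 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM. On Thursday, at the last moment, both go into DMEM at 20 µM apiece, along with 250 µM sulfinpyrazone so that less dye gets pumped out. The cultures sit in that for 40 minutes at 37°C, get three changes of L-15, and go directly onto the stage at room temperature. Supporting cells may load too, so the confocal will help.

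I'll park a spot of about 5 µm on one end and begin around 5 ms, going longer only until I can detect something at the far end. If the flat top of the trace stretches as responses grow, I should suspect saturated dye and back off.

For analysis, I want (F − F₀)/F₀ pixel by pixel, using the preflash average as F₀, displayed against time and axial position. Fitting distance against half-rise time gives me a speed. The spatial peak should stay where I flashed, and a later one elsewhere would make me suspect stores.

Loading will vary and will add some buffer, so I need both directions from each batch at comparable amplitudes. The evidence for the sink is indirect, and a slight real asymmetry is possible. Whatever the old movies suggest, I'll believe it only if unpatched cells show it too.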